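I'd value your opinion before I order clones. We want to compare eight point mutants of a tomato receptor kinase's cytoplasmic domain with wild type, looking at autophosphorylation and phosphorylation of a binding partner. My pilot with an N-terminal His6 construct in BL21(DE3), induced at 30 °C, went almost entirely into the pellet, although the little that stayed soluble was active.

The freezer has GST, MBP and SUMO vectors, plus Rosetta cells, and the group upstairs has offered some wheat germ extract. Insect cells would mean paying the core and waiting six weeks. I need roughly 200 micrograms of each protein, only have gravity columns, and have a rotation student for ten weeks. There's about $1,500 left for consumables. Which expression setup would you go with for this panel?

I'd use MBP fusions in Rosetta, induced cold. Your active soluble fraction shows that E. coli can make this kinase, and MBP is your strongest solubility tag. GST dimerizes, which can distort autophosphorylation, while wheat germ and insect cells would strain your budget or schedule.

- Pilot wild type in MBP and SUMO, inducing at OD600 0.6 with 0.1 mM IPTG overnight at 16 °C.
- Grow 500 ml per construct and purify on gravity amylose columns, adding 0.2% glucose to the medium to suppress amylases.
- Order a kinase-dead control too, and screen with the tags on.
- Expect phosphorylation inside E. coli, so treat with lambda phosphatase, then remove or inhibit it before comparing autophosphorylation.
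- Before calling a residue required or dispensable, retest key mutants and both controls in SUMO, ideally also cleaved. A tag may hide or exaggerate a mutant's defect while leaving wild type active.

If both tags disappoint, scale up your His6 construct at 16 °C, since a few liters may suffice.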